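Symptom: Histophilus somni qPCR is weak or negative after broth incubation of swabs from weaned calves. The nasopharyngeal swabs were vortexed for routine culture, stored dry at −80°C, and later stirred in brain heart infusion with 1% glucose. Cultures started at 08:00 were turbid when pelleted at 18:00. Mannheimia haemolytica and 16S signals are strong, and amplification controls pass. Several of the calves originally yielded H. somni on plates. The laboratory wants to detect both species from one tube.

Likely cause: The broth was harvested too soon. M. haemolytica plateaus at roughly 8 hours and total 16S at 10, but H. somni can keep climbing until about 14. Its reputation for needing CO₂ and supplements is no reason to abandon this medium, in which it can multiply from swab material.

Check: Set up individual swab heads of known culture status in 14 mL of the same broth at 35°C, with vigorous stirring and air-permeable seals. Collect 1 mL pellets at time zero and at two-hour intervals from 8 through at least 16 hours. Assay both species and 16S with equal DNA input. Graph culture-positive calves separately, because an overall median can fall while the positives are rising.

Remedy: Move the harvest to the point where both species are jointly highest in positive swabs. If that proves to be 14 hours, start at 18:00 and pellet at 08:00. Confirm that positives stand clear of negatives, which can also give signal.

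Limits: The 14-hour estimate is provisional, and waiting longer should not be expected to rescue Mycoplasma bovis.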